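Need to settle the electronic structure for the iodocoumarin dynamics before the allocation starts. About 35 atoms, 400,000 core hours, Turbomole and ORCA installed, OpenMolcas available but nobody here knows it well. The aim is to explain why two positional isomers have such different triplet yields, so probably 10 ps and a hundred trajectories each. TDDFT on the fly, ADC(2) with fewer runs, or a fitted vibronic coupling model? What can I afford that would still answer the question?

I'd use a linear vibronic coupling model in SHARC, parametrized with ORCA TDDFT including relativistic iodine couplings. At 0.5 fs, your plan takes four million steps, leaving six core minutes each. That is marginal for TDDFT, and ADC(2) would allow too few trajectories. The model should cost only thousands of core hours.

First check both isomers' state ordering with ADC(2) in Turbomole, adding roots until the iodine lone-pair (nπ*) and C–I σ* states appear. If they couple strongly to your low states, include them and pick a functional that places them correctly. Try M06-2X or Tamm–Dancoff BHLYP, since B3LYP puts charge-transfer nπ* states too low.

Also scan the C–I stretch, since a harmonic model cannot describe dissociation. If cleavage or large distortions are accessible, run about 30 direct TDDFT trajectories per isomer for 1 to 2 ps, trusting only the onset of bond breaking.

Estimate golden-rule rates before the allocation starts. If crossing takes hundreds of picoseconds, compare those with competing decay rates instead of running dynamics.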